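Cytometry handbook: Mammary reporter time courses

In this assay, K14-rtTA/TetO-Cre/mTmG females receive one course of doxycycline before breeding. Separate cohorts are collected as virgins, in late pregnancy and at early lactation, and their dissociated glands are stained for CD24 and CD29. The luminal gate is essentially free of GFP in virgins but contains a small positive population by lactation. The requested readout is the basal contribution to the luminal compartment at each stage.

1. Run never-induced mice with all transgenes at every stage, matched for parity. This driver can label luminal cells during pregnancy without doxycycline, so a virgin baseline makes leak look like basal contribution. Evidence is limited, and the rate needs measuring in our colony.

2. Apply identical live singlet gates, because attached basal cells can make luminal events appear green.

3. Subtract the never-induced mean GFP-positive luminal percentage from the induced mean at each stage, using mice as replicates. Only an excess reflects induction.

4. Section a reserved gland, since cytometry loses clone number, size and position. Clones lacking green basal neighbors favor luminal recombination. Negative K14 staining cannot exclude earlier Cre activity.

5. Test any excess by near-complete luminal labeling, because the pulse may have marked rare luminal cells. Look for dilution in ducts and alveoli separately, and rule out expansion of luminal cells that were missed.

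6. If step 1 is missing, report the population as probable driver leak, since GFP alone does not establish basal origin.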